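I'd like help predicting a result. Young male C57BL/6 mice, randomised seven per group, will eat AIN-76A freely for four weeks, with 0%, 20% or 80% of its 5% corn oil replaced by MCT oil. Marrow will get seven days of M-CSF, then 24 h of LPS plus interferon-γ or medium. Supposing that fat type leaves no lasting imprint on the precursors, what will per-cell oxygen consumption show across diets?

I first wonder whether swapping the oil changes how much energy freely fed mice take in. At the highest substitution, MCT makes up 4% of the diet by weight and supplies roughly 8.3 kcal/g against corn oil's 9. That lowers dietary energy density by less than 1%. Appetite could shift slightly, but it would take something like substantial undernutrition or obesity to leave a mark that survives a week of culture. Neither is likely here, and body weights would reveal them.

Next I ask what else removing corn oil does. It also removes linoleic acid, leaving roughly 0.5–0.6% of the diet in the 80% group. That is marginal, but four weeks is unlikely to produce frank deficiency in mice with existing stores. Any lipid carried over with the marrow is then washed away or diluted through several divisions in M-CSF, while all the cells build new membranes from the same serum. The MCT oil itself never touches the cultures or their plastic.

Then I consider what LPS and interferon-γ do besides activating the cells. Together they strongly induce nitric oxide synthase in mouse macrophages, and the resulting nitric oxide inhibits respiration. They can also change survival and adhesion, so I would normalise to cells counted at the assay. These effects apply to every diet alike, although respiration near its floor makes the stimulated wells a less sensitive comparison.

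With no lasting imprint, I expect per-cell oxygen consumption to be essentially the same across the 0%, 20% and 80% groups within each treatment. Medium-only macrophages should respire well and retain spare capacity. Stimulated macrophages should show markedly lower mitochondrial oxygen consumption and little spare capacity, to a similar degree on all three diets. The result should be a strong stimulation effect, with no diet effect or interaction.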